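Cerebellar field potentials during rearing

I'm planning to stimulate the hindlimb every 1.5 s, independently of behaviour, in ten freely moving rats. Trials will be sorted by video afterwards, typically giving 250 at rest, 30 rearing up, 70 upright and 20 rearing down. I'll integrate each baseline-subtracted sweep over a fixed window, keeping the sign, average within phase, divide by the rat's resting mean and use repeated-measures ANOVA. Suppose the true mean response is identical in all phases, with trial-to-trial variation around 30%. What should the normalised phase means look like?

All the normalised means should lie close to 1. Rest will be exactly 1 by definition, and the three rearing means will usually fall between about 0.96 and 1.04, with no systematic ordering.

The unequal trial counts might seem able to create a difference, but that would require a measure whose expected value depends on the number of sweeps, such as the peak or rectified area of a noisy average. Your signed, fixed-window integral is linear, so averaging 20 trials has the same expected value as averaging 250. The resting denominator is uncertain by only about 2%, making any ratio bias negligible.

Fewer trials simply give more scatter. Assuming roughly independent trials, the standard errors within a rat are about 6% for rearing up, 4% for upright and 7% for rearing down. Across ten rats, these shrink to roughly 1.8%, 1.3% and 2.2%. Repeated-measures ANOVA, with the usual Greenhouse–Geisser correction for unequal variances of the differences, should find a phase effect only at about the nominal 5% false-positive rate.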